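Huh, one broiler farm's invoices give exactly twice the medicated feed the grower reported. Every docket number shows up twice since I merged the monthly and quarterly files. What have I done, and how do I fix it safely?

You've almost certainly counted each delivery twice. The quarterly files cover the same deliveries as the monthly ones, so combining them doubled the total, and the grower's figure is probably right.

1. Keep the originals untouched and save a copy of the current merge.
2. Total the monthly and quarterly files separately over the same dates. If each matches the grower's figure, you've confirmed the cause.
3. Rebuild from the monthly files alone, keeping the quarterly ones as a cross-check. If months are missing, add only the absent deliveries, with a column recording their source.
4. If you need to keep both sources, match on supplier, docket number, date, product and quantity, and retain one row per matched pair. Don't delete on docket number alone, because one docket can cover several feeds.
5. Check any pairs that disagree against the original invoice, since the quarterly version may include a credit or correction.
6. Confirm that this farm's row count and tonnage have halved while the number of distinct dockets is unchanged, then recalculate antibiotic use.

Check every other farm that went through the same merge, too. A partial overlap would inflate its total by less than double, which is much easier to miss.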